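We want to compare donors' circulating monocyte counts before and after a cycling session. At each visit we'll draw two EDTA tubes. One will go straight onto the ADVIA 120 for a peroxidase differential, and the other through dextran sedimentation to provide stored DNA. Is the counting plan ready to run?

Cell isolation alongside marker-based counting makes me pause, because cells altered by their surroundings may stop showing the marker. Receptor-binding probes, for instance, can undercount impaired T cells in tumours, probably because their receptors are too sparse or bind too weakly.

With this analyser, the trouble arises when isolation comes before the reading. Neutrophils release myeloperoxidase during sedimentation, and some are then reported as monocytes. Your counted tube, however, holds fresh, unprocessed blood, to which that problem doesn't apply. Nothing done to the DNA tube can affect it.

Go ahead as written. Mix the first tube, run it promptly, and use the automated monocyte counts for your comparison.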